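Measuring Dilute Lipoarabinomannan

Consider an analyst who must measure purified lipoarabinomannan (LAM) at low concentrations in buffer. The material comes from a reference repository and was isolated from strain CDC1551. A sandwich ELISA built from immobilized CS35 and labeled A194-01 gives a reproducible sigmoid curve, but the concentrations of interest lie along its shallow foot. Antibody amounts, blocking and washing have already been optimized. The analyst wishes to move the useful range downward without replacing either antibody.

Natural LAM is esterified at many of its arabinan termini, notably with succinate, and these groups lie inside the antibody epitopes. Preserving the native molecule therefore probably preserves many blocked sites, whatever advantage lipid-driven clustering might seem to offer. Mild alkali cleaves esters while sparing glycosidic bonds, and lowers the saturating concentration by a factor of about eight to ten. Unmasking remains an inference, as dispersal of aggregates may contribute.

Combine equal volumes of antigen and 0.5 N NaOH, and hold at 37 °C, initially for two hours. Add equimolar acid and desalt. Prepare a native reference in parallel, mixing the acid and base beforehand. Equalize carbohydrate concentrations, then titrate both in twofold steps from 12.5 ng/mL, allowing three or four extra dilutions for the hydrolyzed sample. The ratio of native to hydrolyzed EC50 measures the improvement, although detection limits require their own determination.

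The assay format matters. Alkali also removes the anchor's fatty acids, so the product performs poorly when coated onto polystyrene. Capture through the arabinan suffers no net loss. Avoid the treatment whenever an antibody requires the anchor or an ester.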